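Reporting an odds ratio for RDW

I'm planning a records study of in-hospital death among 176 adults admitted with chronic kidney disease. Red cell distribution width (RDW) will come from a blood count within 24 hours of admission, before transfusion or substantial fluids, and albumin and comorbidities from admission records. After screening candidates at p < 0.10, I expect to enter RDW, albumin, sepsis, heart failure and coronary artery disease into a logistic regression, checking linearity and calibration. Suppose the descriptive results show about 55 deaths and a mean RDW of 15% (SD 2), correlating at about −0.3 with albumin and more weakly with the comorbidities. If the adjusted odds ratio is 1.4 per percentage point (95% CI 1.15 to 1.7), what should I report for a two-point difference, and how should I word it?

Let's start with the scale. The model adds log odds, so for two points we double the coefficient, which squares the odds ratio and both confidence limits. That assumes the slope stays roughly constant. Two points is one standard deviation here, say 14% to 16%, so we are well within the data, and the planned linearity check covers any important flattening.

We might wonder whether RDW and albumin overlap too much to separate, since both track inflammation and nutrition. A correlation of −0.3 means they share about 9% of their variance. That gives a variance inflation factor of 1/0.91, or 1.10, and a standard error about 5% larger. We would need a correlation nearer 0.8 or 0.9 for serious instability, and the weaker comorbidity correlations should add little. This modest loss of precision is already in the interval, and it gives us no reason to drop albumin.

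Then we can ask whether we run short of deaths. We have 55 for five predictors, or 11 each, which is workable. Screening at p < 0.10 can make the estimate somewhat optimistic, especially for borderline predictors. Here the coefficient is about 0.34 against a standard error of roughly 0.10, well clear of that threshold, so selection is unlikely to explain the association. We should still describe the screening in the methods.

So we report 1.4² = 1.96, with limits of 1.15² = 1.32 and 1.7² = 2.89, using the unrounded coefficient for the final figures. We can write: "Each 2-percentage-point higher admission RDW was associated with approximately twice the odds of in-hospital death (adjusted OR 1.96, 95% CI 1.32 to 2.89), after adjustment for albumin, sepsis, heart failure and coronary artery disease." We keep the word "odds" because, with mortality around 31%, the risk ratio will be noticeably smaller.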